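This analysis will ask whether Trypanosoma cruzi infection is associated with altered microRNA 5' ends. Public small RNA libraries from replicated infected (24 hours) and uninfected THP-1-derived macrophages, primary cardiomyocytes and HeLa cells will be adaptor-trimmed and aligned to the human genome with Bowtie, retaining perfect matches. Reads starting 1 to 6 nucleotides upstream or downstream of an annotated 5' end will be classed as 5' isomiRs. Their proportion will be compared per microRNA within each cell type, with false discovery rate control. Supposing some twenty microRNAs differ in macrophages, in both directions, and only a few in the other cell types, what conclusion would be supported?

Interpretation depends first on whether the shifted reads could be degradation products or fragments of other RNAs. Unrelated host or parasite fragments will rarely match a human microRNA locus perfectly and also begin within six nucleotides of its annotated end. General degradation would have to be consistently different between infected and uninfected replicates, and should then push the shifted fraction mainly one way across many microRNAs. Changes in a limited set, with some rising and others falling, fit that explanation poorly. Using proportions within each microRNA also separates a change in its ends from a change in its overall expression.

The result would therefore support the conclusion that T. cruzi infection is associated with altered 5' isomiR proportions for a subset of microRNAs at 24 hours, with more changes detected in THP-1-derived macrophages than in cardiomyocytes or HeLa cells. Because a 5' shift moves the seed sequence, these twenty or so microRNAs would be good candidates for testing altered targeting.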